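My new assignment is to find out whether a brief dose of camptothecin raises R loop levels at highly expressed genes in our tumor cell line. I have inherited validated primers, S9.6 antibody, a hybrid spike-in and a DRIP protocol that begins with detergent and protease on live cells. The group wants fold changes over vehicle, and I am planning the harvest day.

Above all, I must wash the drug out and wait about 15 minutes before lysing. I will rinse with PBS, add warm drug-free medium, leave every dish at 37°C for that same interval, and then scrape into room-temperature SDS/proteinase K.

My instinct is to hurry, but SDS would destroy trapped topoisomerase I while the DNA is still cut. The remaining nicks probably allow nearby hybrids to come apart, so I could miss a real increase. My vehicle cells would suffer little of this loss, and neither the spike-in nor RNase H digestion would warn me.

I will add the spike-in ahead of the antibody, express each percent input relative to it, and take treated over vehicle, recording both exposure and recovery times.

Support for this timing covers only selected loci, so my pilot will include instant lysis for comparison, plus SDS/KCl precipitation to see whether the trapped complexes clear. Hybrids may also drift while I wait. To establish what was present when dosing ended, I will need crosslinked cells and ChIP of inactive RNase H1.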